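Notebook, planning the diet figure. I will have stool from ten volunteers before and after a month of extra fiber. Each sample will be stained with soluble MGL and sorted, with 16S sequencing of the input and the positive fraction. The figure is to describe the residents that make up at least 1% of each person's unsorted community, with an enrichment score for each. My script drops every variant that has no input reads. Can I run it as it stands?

Let me think about when that filter costs anything. In human fecal sorts with MGL or langerin, some variants go undetected in the input yet recur in positive fractions, and strains matching them can bind specifically even when they look like contaminants. Someone hunting for binders loses leads by dropping them. In that job I would keep them unscored and test each matching species in pure culture, requiring blocking by competing sugar and by EGTA. Even then I would only learn how the strain behaves as grown, and not whether it was in the sort or the volunteer.

My figure, though, covers residents at 1% or more of the unsorted community. A variant with no input reads cannot meet that threshold. It makes no difference whether it is a rare cell picked out by the lectin or stray DNA from the sorter. Every taxon I do need has a measured denominator, and culturing extra strains would change nothing on the plot.

I'll run the script unchanged and state the abundance threshold in the legend.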